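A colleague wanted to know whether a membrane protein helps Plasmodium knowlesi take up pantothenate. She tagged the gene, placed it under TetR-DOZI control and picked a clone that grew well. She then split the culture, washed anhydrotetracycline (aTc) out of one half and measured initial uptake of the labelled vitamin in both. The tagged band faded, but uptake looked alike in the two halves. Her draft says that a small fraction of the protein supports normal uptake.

That sentence would label the uptake as normal when no normal parasite has been measured. A clone on aTc can already be impaired by its tag, by incompletely restored translation or by drug selection, and rich medium can keep it growing anyway. Her two halves could be equally defective.

She should repeat the assay with the unmodified parent alongside the clone, each with and without aTc and at the same stage, recording initial uptake per cell. The first number to calculate is B, the clone's rate on aTc divided by the parent's rate on aTc. Next comes W, the clone's rate off aTc divided by its rate on aTc. Provided aTc leaves the parent unaffected, B × W is the fraction of normal uptake remaining. Each needs a confidence interval.

If B is low, the draft should say that the line is impaired and further depletion had no detectable effect. If both ratios are near one, uptake really is normal, but she will need a knockout to tell whether the leftover protein suffices or the protein is dispensable for uptake.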